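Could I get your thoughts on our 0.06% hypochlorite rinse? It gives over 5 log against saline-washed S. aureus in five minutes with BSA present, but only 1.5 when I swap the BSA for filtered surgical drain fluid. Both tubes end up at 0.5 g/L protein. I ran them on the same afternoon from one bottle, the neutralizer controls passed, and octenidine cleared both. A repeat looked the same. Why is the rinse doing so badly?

My best bet is that the drain fluid is using up more of your chlorine. Matching protein doesn't match chlorine demand, because exudate also carries peptides, amino acids and thiols that react more readily than folded albumin. Octenidine isn't consumed that way.

The other candidate is clumping, especially if your fluid was heavily diluted, since 0.06% is about 8 mM and takes some exhausting. S. aureus binds fibrinogen and soluble fibrin even at low concentrations, and clumps shelter the cells inside.

To tell them apart, measure free chlorine after five minutes in both rinse mixtures, diluting into range for DPD and reading immediately. Also put cells in each soil for your usual preincubation and compare wet mounts.

If the chlorine is depleted, increase the rinse volume or reapply it. Sample at 15 minutes too, as killing may only be delayed.

If you see clumps with plenty of chlorine left, confirm by adding about 20 to 50 mg/L fibrinogen to the BSA, which should reproduce the poor kill. Disperse samples and controls equally after neutralizing, because a clump counts as one colony. Then try longer contact or repeated rinsing with agitation. If neither shows up, try another patient's fluid.

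Low BSA alone flatters chlorine rinses, so for routine testing suspend the cells in peptone broth and add BSA, giving 2 g/L peptone and 0.3 g/L albumin in the final mixture. This only approximates acute exudate, so keep checking it against drain fluid.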